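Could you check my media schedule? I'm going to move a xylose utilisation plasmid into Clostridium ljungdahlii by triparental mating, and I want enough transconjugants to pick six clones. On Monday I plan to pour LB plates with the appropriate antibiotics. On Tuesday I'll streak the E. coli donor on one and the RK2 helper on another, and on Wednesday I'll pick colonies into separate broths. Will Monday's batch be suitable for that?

Yes, it will. Plate age matters in this procedure at the point where donor, helper and C. ljungdahlii are spread together to mate. There, fresh agar and a large spreading volume each reduce the transconjugants you recover from a given number of cells. That is why the default for that step is about 100 µL of concentrated mixture on a well-dried, anaerobic, antibiotic-free plate poured roughly two weeks before.

Monday's batch has a different job. Each plate carries a single E. coli strain and only has to supply colonies for liquid culture. No mating takes place on it, so there is no transfer for its freshness to reduce, and holding these plates for a fortnight would simply delay you.

Pour the LB agar with the antibiotic that each strain needs, let it set, and dry the surface as you normally would for streaking. Streak the donor and helper separately on Tuesday and grow them overnight. On Wednesday, pick a well-isolated colony of each into broth, just as you planned.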